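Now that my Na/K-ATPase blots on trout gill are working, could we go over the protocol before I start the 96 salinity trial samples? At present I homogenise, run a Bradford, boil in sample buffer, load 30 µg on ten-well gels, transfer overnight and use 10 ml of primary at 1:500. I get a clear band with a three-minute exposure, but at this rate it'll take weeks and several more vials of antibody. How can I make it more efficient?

First, try dropping the boil. The Na/K-ATPase alpha subunit aggregates when boiled, and gill is so rich in it that needing 30 µg, 1:500 and three minutes suggests you're losing signal. Compare boiling with 37°C for 20 minutes using fresh aliquots at 2, 5 and 10 µg, then try the better treatment with primary at 1:2,000 and 1:5,000. Include your likely highest and lowest expressers to check linearity. Homogenise on ice with protease inhibitors and load promptly, since proteases can stay active in unboiled samples.

Then scale up:

- Use 26-well midi gels, which fit everything on four with a ladder and pooled reference on each. With 15-well minis you'll need eight.
- Cut out the 75 to 150 kDa strip after imaging a total protein stain, and incubate it in 2 to 3 ml. At 1:2,000, that's at most 1.5 µl of antibody instead of 20.
- Run the Bradford in microplates and bring all samples to one concentration.
- Keep the overnight transfer, since it takes no hands-on time, and do several gels together.

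Spread salinity groups across gels, and don't boil any trial samples until you've seen the pilot. The whole set should then take about a week.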